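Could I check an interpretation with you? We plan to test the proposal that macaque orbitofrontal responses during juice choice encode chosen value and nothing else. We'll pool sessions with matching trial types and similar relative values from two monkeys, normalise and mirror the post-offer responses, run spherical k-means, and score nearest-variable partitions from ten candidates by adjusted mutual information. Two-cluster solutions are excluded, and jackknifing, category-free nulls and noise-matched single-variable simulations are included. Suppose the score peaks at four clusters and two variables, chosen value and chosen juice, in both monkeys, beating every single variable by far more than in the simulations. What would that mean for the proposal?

The proposal makes a definite geometric prediction. If every response were a scaled copy of chosen value plus noise, normalising and mirroring would leave two opposite clouds on the sphere. Four clusters aligned with two variables would mean a second axis, so what matters is whether a value-only population could produce one.

Your exclusion of two-cluster solutions looks worrying at first, because it removes the proposal's natural solution, and k-means will split a cloud when made to. An extra variable could then earn credit just by tracking that split. However, your noise-matched single-variable simulations face the same handicap when run through the same pipeline, and the observed advantage far exceeds theirs. That also covers the correlation between candidates and the freedom to pick the best pair from ten.

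Pooling could add apparent structure if sessions valued the juices differently, since chosen value would then trace different patterns across trial types. With matching trial types and similar relative values, though, the remaining mismatch should tilt responses slightly around the value axis. It would hardly build a separate population on the chosen-juice axis in each monkey.

Curved value tuning is the most interesting alternative, because a sharply saturating response could resemble a binary juice signal. That requires juice identity to be almost a threshold on chosen value. In the usual design, either juice is chosen at overlapping values, notably near indifference, and no function of value alone can separate those trials. Ordinary curvature would mostly broaden the value clusters.

I would read this outcome, with good confidence, as evidence against chosen value and nothing else. Chosen value would remain encoded, alongside a group of responses better described by which juice was chosen. The peak would not establish that these are the only two variables, since weaker or unlisted ones could be missed, but rejecting an exclusive claim needs only one addition. I would run the analysis as you have planned it.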